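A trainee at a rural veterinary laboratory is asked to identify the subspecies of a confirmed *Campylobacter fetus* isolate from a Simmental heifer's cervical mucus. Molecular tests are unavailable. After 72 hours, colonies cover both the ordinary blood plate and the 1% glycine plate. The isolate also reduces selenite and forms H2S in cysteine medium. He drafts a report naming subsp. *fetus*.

**1. Do his observations justify that name?**

They do not. Subsp. *venerealis* can grow at up to 1.1% glycine, and its biovar intermedius shares both positive reactions.

**2. What should he do next?**

He should compare duplicate cultures at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, accepting *fetus* only with unmistakable growth above 1.1%. Evidence for this criterion is limited, so genotyped *fetus*, *venerealis* and intermedius controls must confirm it on his medium.

**3. What if 1.1% is the last plate with colonies?**

He should report presumptive *venerealis* biovar intermedius and request genetic confirmation.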